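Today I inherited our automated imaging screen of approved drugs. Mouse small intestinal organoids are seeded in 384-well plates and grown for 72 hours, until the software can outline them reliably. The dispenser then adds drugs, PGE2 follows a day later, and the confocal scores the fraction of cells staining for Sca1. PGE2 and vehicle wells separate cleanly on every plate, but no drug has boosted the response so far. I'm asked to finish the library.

We chose the dosing time to suit the software. Does it suit the cells? Their own burst of YAP activity occupies roughly those first 72 hours, and a drug that sustains YAP without starting it would arrive too late. Using a microscope instead of a cytometer changes none of that. Nor do the clean controls help me, because PGE2 can induce Sca1 after the opportunity for enhancement has passed.

I only need outlines at the endpoint anyway. I'll dispense drugs on Day 1, renew them with or without PGE2 on Day 2, and image on Day 3. Every plate gets same-age controls, a dead-cell stain and 500 µM melatonin as a benchmark enhancer. My score will be (drug with PGE2 − PGE2) − (drug − vehicle), repeated across independent cultures.

First I'll stain untreated wells for nuclear YAP daily through Day 4, to make sure we dose before it drops in this format. The timing argument comes from one compound at a high concentration, and some drugs may be indifferent to it. Still, the finished plates need repeating. Until then, I'll log them as "negative with Day 3 addition; early addition untested."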